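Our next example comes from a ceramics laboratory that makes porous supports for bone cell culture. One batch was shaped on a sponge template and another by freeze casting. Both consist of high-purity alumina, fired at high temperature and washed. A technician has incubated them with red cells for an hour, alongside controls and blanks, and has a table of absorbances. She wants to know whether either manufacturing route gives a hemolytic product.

These numbers arise because ruptured red cells spill hemoglobin, which stays in solution when intact cells are spun down. The color of the liquid therefore records the damage done up to the moment of sampling.

Is an hour a suitable moment? That depends on the solid. A dissolving or ion-exchanging ceramic keeps modifying its surroundings, and lysis may climb steeply afterward. For such a material, we would also measure at 24 hours, with controls kept equally long. Here, however, both batches are fired alumina, which is practically insoluble and unreactive in neutral saline. The shaping route changes the pores without changing that chemistry. Her standard test is appropriate.

Let us follow it from the beginning. You place equal masses of each support in triplicate tubes and cover them with equal volumes of washed erythrocytes in phosphate-buffered saline. You put the same quantity of cells into saline alone to define zero, and into water to define complete lysis. You also put supports into buffer without cells to serve as blanks. Everything spends one hour at 37 °C.

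Next, you centrifuge, collect the liquid, and centrifuge that once more so that ceramic dust does not scatter light. Read each tube at 541 nm, subtract its reading at 700 nm, and then subtract the corresponding blank, treated in the same way. With those corrected values, the percentage lysed is 100 × (support − saline)/(water − saline).

Before interpreting the result, confirm that the saline supernatant is nearly colorless and that the replicates agree. Then apply the customary limits, under which less than 2% counts as non-hemolytic and more than 5% as hemolytic. Should both batches fall under 2%, she can report both as non-hemolytic in a one-hour assay and move on to her cell cultures.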